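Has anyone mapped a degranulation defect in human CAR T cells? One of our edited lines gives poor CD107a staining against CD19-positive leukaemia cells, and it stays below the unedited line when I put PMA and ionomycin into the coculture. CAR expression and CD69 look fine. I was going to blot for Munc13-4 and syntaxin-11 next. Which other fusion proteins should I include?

Test attachment before blotting. Those drugs bypass receptor signalling, but robust degranulation can still require integrins to grip the target, so poor adhesion can resemble failed fusion.

For each line, subtract CD107a with drugs alone from CD107a with drugs plus targets. Losing only that increment suggests a contact problem. A reduced drugs-only signal suggests defective secretion, provided unedited cells clearly exceed background. Also count conjugates as a fraction of all T cells.

The evidence is mostly from mice and labs disagree, so check whether LFA-1 blockade removes the increment in your unedited cells.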